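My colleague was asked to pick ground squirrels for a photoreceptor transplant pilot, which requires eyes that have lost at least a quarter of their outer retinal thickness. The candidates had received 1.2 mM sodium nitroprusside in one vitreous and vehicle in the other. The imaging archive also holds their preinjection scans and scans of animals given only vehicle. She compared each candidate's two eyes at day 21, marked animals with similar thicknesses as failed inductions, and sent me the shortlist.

Recalculate every eye against its own baseline before rejecting any animal. Use 1 − day-21 thickness/preinjection thickness, subtract the mean loss in the vehicle-only animals, and then apply the cutoff. Nitroprusside at this concentration can injure the opposite eye as well, so a supposed failure may have two badly thinned retinas. Your shortlist could therefore exclude eligible recipients. How often this happens is uncertain, so inspect each candidate's vehicle eye for lesions and record its loss too, before anyone uses it as the healthy benchmark for the transplant.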